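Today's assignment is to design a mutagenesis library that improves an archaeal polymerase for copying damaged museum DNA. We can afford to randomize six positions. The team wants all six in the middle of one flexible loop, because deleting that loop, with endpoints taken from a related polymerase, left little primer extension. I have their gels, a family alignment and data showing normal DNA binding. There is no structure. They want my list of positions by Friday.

My choice depends on which missing residues caused the defect. The borrowed deletion may include a hinge residue that positions the primer. If that explains the gels, we could spend the whole library on a dispensable stretch. Normal binding cannot exclude this, because a bound primer can still be misaligned.

Without a structure, I will search both loop edges for conserved residues, especially arginine and lysine. Then I will request an interior deletion that spares them, the original deletion with only the suspect restored, and an alanine mutant of each suspect in the intact enzyme. If nothing stands out, I will shorten the deletion from each end separately.

I need the enzyme amounts giving equal extension across a thousandfold titration, including wild type and the original deletion. I must include damaged templates, since dispensability on clean DNA need not carry over.

If the interior deletion and add-back work while the point mutant struggles, our reason for targeting the middle disappears. If a folded interior deletion remains impaired, I will test conserved interior residues in combination to choose positions. Friday's list must be provisional.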